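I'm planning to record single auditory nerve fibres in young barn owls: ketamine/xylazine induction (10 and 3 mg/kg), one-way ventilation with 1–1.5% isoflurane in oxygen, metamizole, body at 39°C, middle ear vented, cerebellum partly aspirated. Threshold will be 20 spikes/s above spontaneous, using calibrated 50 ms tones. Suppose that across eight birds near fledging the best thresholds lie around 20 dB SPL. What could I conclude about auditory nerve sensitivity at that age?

Your threshold depends on every step between loudspeaker and spike count. Calibration fixes the sound delivered, and venting prevents middle ear pressure from stiffening the eardrum, so little should be lost there. Holding 39°C protects transduction, provided that the opened skull doesn't cool. At the other end, 20 spikes/s is only one extra spike per tone, so your criterion should cost just a few decibels.

Between those steps, hair cells must turn motion into transmitter release and then spikes, and isoflurane reaches them through the blood. Recording peripherally doesn't escape it. Volatile anaesthetics can depress calcium entry and excitatory transmission, and isoflurane can raise auditory thresholds relative to ketamine/xylazine. Subtracting spontaneous rate won't restore a weakened response, and fibres that fall silent may never enter your sample.

The likely size matters here. Adult barn owls' best fibres respond at roughly 0 dB SPL or below, so your apparent deficit is about 20 dB. An anaesthetic shift of roughly 10–30 dB is plausible and could explain all of it, consistently across all eight birds. By fledging, I would expect peripheral sensitivity to be close to mature.

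You could conclude that the nerve responds at 20 dB SPL under this protocol, but that probably underestimates its sensitivity and wouldn't establish immaturity. I would maintain age-matched birds on ketamine/xylazine with the same ventilation and surgery. In a few, track compound action potential thresholds before, during and after isoflurane. Any developmental claim then needs adults measured under the same injectable regime, at matched characteristic frequencies.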